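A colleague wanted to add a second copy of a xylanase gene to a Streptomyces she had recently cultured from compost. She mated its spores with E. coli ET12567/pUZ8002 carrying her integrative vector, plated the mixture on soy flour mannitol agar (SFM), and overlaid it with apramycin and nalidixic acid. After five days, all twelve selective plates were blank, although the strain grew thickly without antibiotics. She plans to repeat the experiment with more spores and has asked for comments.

A colony on these plates requires transfer, integration and outgrowth, and thick growth without antibiotics says nothing about the first two. In an untested Streptomyces, the agar alone can decide whether exconjugants appear. Her twelve plates tested one medium twelve times, so more spores may change nothing.

She should split the next mating between SFM and casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7), both with 10 mM MgCl₂. The medium effect is unexplained and thinly documented, so only this comparison will show what her strain needs.

On each agar she should also try the methylating donor S17-1, which can yield over tenfold more if the recipient tolerates methylated DNA. Plasmid-free donor controls should stay blank.

Five days was too short. She should wait at least ten and restreak shiny, nonsporulating colonies on selective agar without added magnesium or calcium, since these salts can disguise true exconjugants. PCR showing both junctions and no empty attachment site will confirm integration.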